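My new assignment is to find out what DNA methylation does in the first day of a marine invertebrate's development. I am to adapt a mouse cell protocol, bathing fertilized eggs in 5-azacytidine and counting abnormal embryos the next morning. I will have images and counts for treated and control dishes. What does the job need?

Nothing on my list of readouts measures methylation. Cytidine analogs injure early *Owenia* and *Nematostella* embryos while barely demethylating them, and my animal might be similar. I need to compare several drugs and doses at my stage, including zebularine and GSK-3484862, against solvent controls. Beside the defect counts, I'll get global methylation from replicate batches by shallow enzymatic methyl sequencing. Unchanged methylation means changing the treatment, and a drop with injury calls for a second method. If healthy embryos show a drop, I'll proceed and plan around its size, however modest.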